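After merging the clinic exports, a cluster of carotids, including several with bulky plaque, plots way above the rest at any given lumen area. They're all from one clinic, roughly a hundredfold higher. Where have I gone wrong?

It's almost certainly a units mismatch. Assuming you're plotting velocity, that clinic probably exported cm/s while the others used m/s. Plaque can't explain a hundredfold difference.

1. Compare median peak systolic velocity by clinic. Values around 0.5 to 5 indicate m/s, while 50 to 500 indicate cm/s.

2. Check a few records against the original scan images. If the units match, look for decimals lost on import, such as 1,25 becoming 125, and reimport with the correct decimal separator.

3. Convert to one unit by clinic, keeping the raw column. Avoid converting by a value cutoff, which can mishandle very low velocities in near occlusions.

Replot coloured by clinic, and the groups should overlap. Check that clinic's diastolic velocities too, as they probably need the same correction.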